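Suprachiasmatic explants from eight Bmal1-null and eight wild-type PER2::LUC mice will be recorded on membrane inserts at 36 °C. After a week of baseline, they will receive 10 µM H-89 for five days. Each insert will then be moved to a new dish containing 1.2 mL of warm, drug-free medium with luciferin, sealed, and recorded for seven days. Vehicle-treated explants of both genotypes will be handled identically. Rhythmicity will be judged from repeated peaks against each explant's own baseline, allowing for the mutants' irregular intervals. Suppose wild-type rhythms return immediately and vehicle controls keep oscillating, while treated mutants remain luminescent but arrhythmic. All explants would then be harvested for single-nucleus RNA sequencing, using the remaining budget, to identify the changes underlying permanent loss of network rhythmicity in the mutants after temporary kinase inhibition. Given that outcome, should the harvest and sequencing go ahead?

Continued light output tells me that the treated mutants contain living cells with enough ATP and luciferin, so wholesale death is unlikely. Their irregular intervals could defeat a conventional circadian fit, but I am scoring repeated peaks, and the vehicle mutants still show them. Those controls also argue against culture age or the transfer as the cause. A flat trace could hide cells fluctuating out of step, but that would still be a loss of network rhythmicity.

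Has the inhibition actually ended, though? The explant travels with its membrane and a film of old medium, without a rinse. If 20 to 50 µL comes along, the new dish holds roughly 0.2 to 0.4 µM H-89. The compound is also lipophilic, so tissue and membrane soaked for five days may retain more. Once I seal the dish, there is no further exchange. Seven days of recording could be seven days of low-dose treatment.

The immediate wild-type recovery shows that any residue is too weak to stop an intact clock. But wild-type cells have their own robust transcriptional oscillator, whereas Bmal1-null rhythms depend on signalling between cells, including the cAMP pathway that H-89 inhibits. A concentration that wild types ignore might keep mutants quiet. Submicromolar H-89 is usually weak in intact cells, so this is far from certain, but none of my controls tests it.

If residue is responsible, I would see exactly these traces from a fully reversible effect. Sequencing would probably still find differences, reflecting continuing kinase inhibition and absent rhythms, and I would misread them as the basis of permanent damage. I would also have destroyed the explants and spent the money needed to find out.

I would postpone the harvest. I would give all groups several rinses and complete medium changes over a day, move them to fresh dishes, and record for another week. If the treated mutants recover, there is no permanent loss to explain. If they stay arrhythmic while vehicle mutants keep oscillating, I would sequence them and describe the loss as persistent.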